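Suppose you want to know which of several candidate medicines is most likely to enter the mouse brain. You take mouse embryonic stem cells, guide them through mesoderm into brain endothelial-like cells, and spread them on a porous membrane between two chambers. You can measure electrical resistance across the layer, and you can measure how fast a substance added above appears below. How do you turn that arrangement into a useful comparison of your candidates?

Give the cells about a week, feed them every day, and measure transport once resistance has levelled off. You may have learned that stem-cell barriers peak at 48 hours, and many human ones do. These mouse layers are only about a third of the way to their plateau on day 3. Test them early and material escapes between the cells, raising permeability and masking the differences you came to measure.

Your other big decision is the surface. Laminin-511 sounds physiological, yet you should expect less than half the resistance you would get on collagen IV with fibronectin. So coat 12-well PET inserts, with 1 µm pores, using 80 µg/mL collagen IV and 20 µg/mL fibronectin.

Strain the cells and plate a million per square centimetre in mouse brain endothelial medium containing 5% serum, 5 ng/mL bFGF and 10 µM retinoic acid. The bottom chamber receives a one-to-one mixture of endothelial and astrocyte-conditioned media, plus bFGF, retinoic acid, 1.4 µM hydrocortisone and, at plating, 10 µM Y-27632. Retinoic acid stays in at every daily change, because the layer barely tightens without it.

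Each day, subtract the blank resistance and multiply by area. Be patient with poor early numbers. Plan for day 7 or 8, with analysis afterwards, and let the curve choose between days 5 and 10. Accept inserts from 300 Ω·cm² upward, checking that limit for anything smaller than an antibody.

Now dose, including a non-transported control of matching size. The receiver accumulation rate divided by area and donor concentration is Papp. Correct for the filter with 1/Pe = 1/Papp − 1/Pblank. Fluorescein should come out around 2 × 10⁻⁵ cm/min.

The evidence covers just one cell line, so chart resistance for any new one, testing laminin-211 as well. These cells have mixed endothelial and epithelial traits, so confirm rankings in vivo. And do not carry this calendar over to human, primary or immortalized cells.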